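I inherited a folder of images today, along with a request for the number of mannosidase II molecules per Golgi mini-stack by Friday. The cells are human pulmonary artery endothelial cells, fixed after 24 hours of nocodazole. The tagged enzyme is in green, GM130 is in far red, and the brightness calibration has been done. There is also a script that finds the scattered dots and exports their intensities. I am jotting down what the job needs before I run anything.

Ordinarily I would average the molecules per dot, but that treats every dot as one mini-stack, and nocodazole can leave stacks paired. With a paired fraction f, I would overshoot by 1 + f. In endothelial cells f may be near a half, putting me about 50% high.

So I need lengths from the script too. I'll deconvolve, outline on GM130 with touching partners kept together, and export the long axis and background-corrected green signal. Dividing length by 0.6 μm and rounding, with a minimum of one, gives each dot's stack count. Then I'll total the molecules in a cell's dots and divide by the total stacks in those same dots.

What could fool me? A pair pointing along the optical axis would look short but twice as bright, so I'll search for those. The 0.6 μm is provisional, so I'll try neighboring values and different thresholds.

The evidence from different groups is mixed, and I shouldn't just divide by 1.5. Friday's figure will include my own f, and I'll request electron microscopy to check both pairing and unit length.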